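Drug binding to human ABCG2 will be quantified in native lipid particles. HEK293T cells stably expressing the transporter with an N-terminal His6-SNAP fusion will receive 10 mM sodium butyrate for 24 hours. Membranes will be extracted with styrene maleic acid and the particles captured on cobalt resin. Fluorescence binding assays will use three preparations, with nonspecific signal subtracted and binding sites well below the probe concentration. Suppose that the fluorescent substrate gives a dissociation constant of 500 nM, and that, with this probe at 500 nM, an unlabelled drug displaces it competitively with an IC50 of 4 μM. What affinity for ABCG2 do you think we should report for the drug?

Styrene maleic acid cuts small discs from the membrane, so ABCG2 is captured with a surrounding patch of its own lipid. Butyrate raises expression, and the N-terminal fusion provides a handle for purification and labelling away from the transmembrane drug cavity. In a competition assay, the drug must displace a probe that already occupies some of those cavities, so its IC50 exceeds its dissociation constant by a factor set by the probe's concentration and affinity.

That conversion assumes that free concentrations are close to those added. Because ABCG2 ligands are often hydrophobic, one might ask whether the retained lipid soaks up enough to matter. As a rough estimate, 10 nM particles carrying a hundred or two lipids each would supply 1 to 2 μM lipid, about a millionth of the assay volume. Even a partition coefficient of 10,000 would then remove only 1 to 2 per cent of the drug. Depletion by the transporter is also negligible with sites well below the probe concentration, and nonspecific fluorescence has been subtracted.

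The Cheng–Prusoff relation therefore applies, giving Ki = IC50/(1 + [probe]/Kd) = 4 μM/(1 + 500/500) = 2 μM.

Report a Ki of 2 μM, equivalent to a pKi of 5.7, for ABCG2 in native lipid particles, with the uncertainty calculated across the three preparations.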